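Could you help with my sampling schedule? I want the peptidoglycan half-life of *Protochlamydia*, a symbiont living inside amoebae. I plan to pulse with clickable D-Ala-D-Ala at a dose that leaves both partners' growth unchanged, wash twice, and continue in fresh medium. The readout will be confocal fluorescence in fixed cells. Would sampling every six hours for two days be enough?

Probe toxicity is the usual worry, but your dose leaves growth alone. My concern is that you are timing departures by watching how much remains. Whenever arrivals continue, they fill the vacancies and make departure look slow. Counts of tick larvae on a mouse fail this way: latecomers offset those that drop off, so a steady count hides completed meals.

Your latecomers would be probe molecules retained inside the amoebae or bacteria. They would inflate the half-life, and you could spend two days sampling a much faster process. In *Chlamydia trachomatis*, retained probe keeps entering the wall even against excess unlabeled D-Ala-D-Ala, so rapid turnover looks like mere dilution by growth. For your symbiont this is only a suspicion, and its wall may really be long-lived.

Run a pilot before settling the schedule. Find a fast, reversible inhibitor that prevents labeling when added with the probe, starting with 125 µM MP265. Chase with and without it, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Measure integrated fluorescence per amoeba, correct for dilution as the amoebae divide, and check bacterial viability. In extra wells, remove the drug after an hour and look 30 and 60 minutes later for label returning without new probe, which would reveal a reservoir. If the two chases agree, use your ordinary one. If the blocked signal falls faster, space your samples around that decay.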